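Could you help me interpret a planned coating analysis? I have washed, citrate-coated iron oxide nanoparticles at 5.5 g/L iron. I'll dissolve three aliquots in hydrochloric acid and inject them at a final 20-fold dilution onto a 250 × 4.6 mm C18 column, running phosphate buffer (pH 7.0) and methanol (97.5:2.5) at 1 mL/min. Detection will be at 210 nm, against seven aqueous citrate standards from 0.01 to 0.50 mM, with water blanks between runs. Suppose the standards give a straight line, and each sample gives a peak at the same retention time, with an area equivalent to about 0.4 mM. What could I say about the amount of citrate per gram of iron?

You could not yet report a citrate loading. The arithmetic gives 8 mM in the stock, or about 1.5 mmol (0.28 g) per gram of iron, but that peak may not measure citrate.

What concerns me is the dissolved iron. Each injection contains about 5 mM, twelve times the apparent citrate, and your standards contain none. At pH 7, citrate is highly charged and elutes from C18 near the solvent front, along with salts and soluble iron species, so matching retention proves little. Ferric complexes absorb at 210 nm roughly ten or more times as strongly as citrate, so even a small fraction of the iron could supply the whole peak. Iron can also precipitate with phosphate and carry citrate with it. Water blanks reveal neither effect.

Remove the iron first, for example by cation exchange, or desorb the citrate with NaOH and separate the particles. Then use an acidic mobile phase, around pH 2.5, to retain citric acid. Take uncoated oxide and citrate-spiked samples through the same procedure to check background and recovery.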